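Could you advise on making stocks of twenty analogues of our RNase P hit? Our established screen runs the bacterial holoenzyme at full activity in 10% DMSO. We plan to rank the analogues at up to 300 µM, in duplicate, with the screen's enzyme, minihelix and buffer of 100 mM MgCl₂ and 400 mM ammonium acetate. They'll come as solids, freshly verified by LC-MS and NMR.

The usual worry is degraded or misidentified material, but the fresh analyses cover that.

I'd also think about the carrier, because anything added in great excess may drag on the reaction. Even MES buffer at high strength can lower a bacterium's lipopeptide output, possibly directly or through an impurity. With RNase P, trouble comes on moving to a pre-tRNA-like substrate in lower magnesium and salt, where DMSO tolerance can shrink from 30% to about 2% and PEG 200 becomes worth trying.

You are keeping the enzyme, substrate and buffer that already work at 10%, so that doesn't arise. Make ordinary 10 mM DMSO stocks, which give 3% at your top dose, match every well to 3%, and rank the analogues as usual.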